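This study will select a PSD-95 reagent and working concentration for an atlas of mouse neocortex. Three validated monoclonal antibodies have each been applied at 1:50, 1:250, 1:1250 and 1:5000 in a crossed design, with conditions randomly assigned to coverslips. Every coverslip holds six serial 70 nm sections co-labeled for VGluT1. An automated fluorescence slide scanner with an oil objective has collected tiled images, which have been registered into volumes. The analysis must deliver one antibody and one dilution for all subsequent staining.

**Outcomes.** Synapse density will determine the dilution of each antibody, and synaptic fraction will determine the choice between antibodies. We will not simply select the highest fraction among the twelve conditions. Under the processing below, a validated antibody's fraction tends to stay nearly constant across a hundredfold dilution, because synaptic and other puncta are lost in proportion. Density meanwhile falls roughly two- to eightfold. The top fraction could therefore belong, by chance, to a stain that misses most synapses.

**Detection.** Each channel will be converted to p = Φ((intensity − mean)/SD), using that image's mean and standard deviation, with Φ denoting the standard normal cumulative distribution. Probabilities will be multiplied across 0.2 × 0.2 µm, and signal must persist through two successive sections. PSD-95 and VGluT1 probabilities will be combined within 0.6 µm because the proteins are adjacent. A colocalized reference would require 0.2 µm. An initial threshold of 0.9 will be checked visually in one small region and locked for all coverslips.

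**Selection.** Density equals detected synapses divided by tissue volume. Fraction equals detected synapses divided by PSD-95 puncta. For each antibody, we will retain the greatest dilution that maintains density, tolerating a loss only if fraction improves substantially. The three retained conditions will then be ordered by fraction, with ties resolved by density.

**Quality control.** We will flag densities well beyond 1 per µm³ for nonspecific binding, highly variable punctum volumes for clumping, and fractions exceeding one for splitting.

**Limitations.** Support for a constant fraction is sparse, and the pattern may fail with poor antibodies, fixed intensity thresholds or greater dilution. We will therefore graph both outcomes for every antibody and disregard minor peaks. Fraction is also affected by true extrasynaptic protein and will not be presented as proof against cross-reactivity.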